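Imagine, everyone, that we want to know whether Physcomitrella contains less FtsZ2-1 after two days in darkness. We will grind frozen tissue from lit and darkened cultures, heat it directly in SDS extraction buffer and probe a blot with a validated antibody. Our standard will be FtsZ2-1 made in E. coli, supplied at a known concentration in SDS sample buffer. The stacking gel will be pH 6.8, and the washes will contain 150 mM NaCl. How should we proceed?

You may remember that this protein needs special handling in polymerization experiments. Purified from E. coli, Physcomitrella FtsZ2-1 and FtsZ1-2 aggregate when the buffer is neutral, acidic or too salty. To obtain filaments, we purify them in sodium-free alkaline glycine with glycerol, then add GTP at pH 10 with 100 mM KCl.

Now consider the state of today's protein. Both the extract and the standard are in SDS. The chains are unfolded and coated with detergent before they enter the stacking gel, and they are bound to a membrane before they meet the washes. Nothing here requires them to remain folded or to assemble. The ordinary buffers are therefore right.

First, harvest several independent cultures from each treatment, blot off the water and freeze them promptly. Grind them cold, heat the powder in SDS extraction buffer and spin out the debris.

Second, measure total protein with a detergent-compatible assay. Add reducing sample buffer and load equal amounts. Put a dilution series of the standard on the same gel, so that you can convert band intensity into an amount.

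Third, run your normal Tris-glycine gel and transfer it. Stain the membrane for total protein and save that image, because it records differences in loading and transfer.

Fourth, block the membrane and apply the primary and secondary antibodies, washing after each in the usual Tris-buffered saline with Tween.

Fifth, take an unsaturated image, subtract the local background and read each band against the linear part of the standard curve. Divide by the total protein signal for its lane.

Finally, compare dark with light, treating each culture as one replicate. The ratio tells you how FtsZ2-1 abundance changes relative to total protein, which answers our question. Pour the stacking gel at pH 6.8 and use the saline already on the shelf.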